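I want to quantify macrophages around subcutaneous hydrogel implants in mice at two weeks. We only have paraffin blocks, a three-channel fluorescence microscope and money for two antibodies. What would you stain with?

I'd use CD68 and Ly6G, with DAPI in the third channel. F4/80 labels most capsule macrophages, but CD68 also catches the F4/80-weak cells and giant cells at the implant surface. In infected skin, Ly6G+ cells that are probably not macrophages can carry both markers and look mononuclear. Ly6G checks whether this also happens around your implants.

1. Buy paraffin-validated antibodies from different hosts, such as rat Ly6G (1A8) and rabbit CD68. This assumes you can borrow cross-adsorbed secondaries. Otherwise, buy rabbit F4/80 (D2S9R) and one secondary, and report "F4/80+ cells".
2. Cut 5 µm sections onto charged slides and try citrate retrieval, pH 6, for 20 minutes at 95°C. Vigorous boiling detaches hydrogel.
3. Block, then incubate overnight at 4°C, titrating around 1:100 to 1:400.
4. Use red and far-red detection if available, and include a no-primary control, since hydrogels can fluoresce.
5. Count nucleated CD68+ Ly6G-negative cells per mm² within 100 µm of the implant, averaging three sections per mouse and scoring giant cells separately.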